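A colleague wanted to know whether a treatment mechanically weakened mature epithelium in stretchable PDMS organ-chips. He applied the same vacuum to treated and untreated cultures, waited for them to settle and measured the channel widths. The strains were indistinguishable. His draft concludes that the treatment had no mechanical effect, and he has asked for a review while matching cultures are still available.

The conclusion does not follow, because a chip with no cells would probably have stretched just as far. PDMS supplies nearly all the stiffness. Tissue can still supply substantial damping, and recovery time is approximately total damping divided by total stiffness. A device that recoils with a time constant near 0.7 s when bare may take around a second with mature epithelium. He should measure this retardation time, which suits a pump that controls load.

1. Verify that steady strain is proportional to pressure, since the analysis assumes a linear response.
2. Hold roughly 10% stretch until it settles, then vent abruptly. Record at least five seconds at ten or more frames per second, watching focus as the membrane moves vertically.
3. Turn widths into strain, exclude any instantaneous jump and fit ε(t) = ε_rest + A·exp(−t/τ_c). Look for systematic patterns in the residuals.
4. Collect several releases before and during treatment. Follow untreated chips for equally long, expecting their τ_c to hold steady.
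5. Trypsinize for about an hour, confirm that the cells are gone and record again. Leave every tube and valve unchanged. This matters greatly, because the baseline includes pneumatic lag as well as the polymer's response.
6. Report each τ_c against its chip's baseline, judging changes against variation between releases and between chips. A decline toward baseline suggests damage, which junction imaging should corroborate.

Experience in other labs is mixed, so he should begin by testing whether a healthy chip recoils measurably faster once stripped. If it does not, he should examine tissue maturity and whether slow venting hides the difference. Flat or sparse cultures and different hardware need their own calibration. The revised draft should describe τ_c as a property of the whole assembly, since it does not give the tissue's Young's modulus.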